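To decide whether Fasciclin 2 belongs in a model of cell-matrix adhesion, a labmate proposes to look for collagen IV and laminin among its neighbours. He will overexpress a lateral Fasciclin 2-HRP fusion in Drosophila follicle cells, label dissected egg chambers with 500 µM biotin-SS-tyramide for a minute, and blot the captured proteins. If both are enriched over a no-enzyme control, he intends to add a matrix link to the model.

That enrichment wouldn't justify the link. Under these conditions, lateral baits in follicle cells label mainly basement membrane, even micrometres away, so both proteins could appear without being neighbours, despite a clean control.

He should lower the substrate to 10 µM or quench at 15 seconds, then confirm in unsaturated, full-depth images that most biotin tracks Fasciclin 2, adjusting further if needed. Gentler labelling corrects the imaged pattern, though better pull-down specificity is unproven. He should blot only material labelled under a passing condition and test any remaining matrix hits independently before adding the link.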